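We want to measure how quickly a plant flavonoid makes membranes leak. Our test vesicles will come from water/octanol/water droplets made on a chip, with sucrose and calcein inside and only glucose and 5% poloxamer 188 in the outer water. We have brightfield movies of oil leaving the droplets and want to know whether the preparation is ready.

Oil detaches whether a vesicle survives or bursts, so only retained dye shows success. Without glycerol, 5% poloxamer can rupture vesicles during this separation. Labs range from near-total loss to routine success for unknown reasons, so first count calcein-filled, membrane-labelled vesicles in a small batch.

If yours burst, try 0.1% w/v poloxamer outside and 0.02% inside. If oil then stays attached in your salt-free solutions, try confined flow near 1 mm/s, more lipid or negative charge, or one minute at 2,000 × g. These remedies come from one setup, so recount afterwards.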